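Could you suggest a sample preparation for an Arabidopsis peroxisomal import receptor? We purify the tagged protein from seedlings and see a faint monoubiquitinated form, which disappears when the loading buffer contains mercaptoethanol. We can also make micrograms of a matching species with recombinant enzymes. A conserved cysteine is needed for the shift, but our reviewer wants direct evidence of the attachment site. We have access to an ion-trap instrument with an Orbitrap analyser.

Start with the recombinant conjugate. Your band behaves like a thioester, so the DTT step in a standard protocol would erase it. Without thiols, enough diglycine can stay on cysteine through a gel and trypsin for routine fragmentation.

Run a nonreducing gel, skip iodoacetamide because its double adduct imitates diglycine, and digest overnight in 50 mM ammonium bicarbonate. Search for 114.0429 Da on cysteine, lysine, serine and threonine. Accept an accurate precursor with site-defining fragments that is missing from a reaction without ATP.

Survival has not been shown broadly, so verify your handling with an E2 and its active-site serine mutant, each charged using E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5.

Plentiful conjugates can tolerate boiling, but dissolve the seedling material in SDS at room temperature. If its site is missing, consider Arg-C Ultra and Lys-C at pH 5 for 3 hours at 37 °C, checking this untested option against trypsin on the standards. A blank seedling result would not exclude the cysteine.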